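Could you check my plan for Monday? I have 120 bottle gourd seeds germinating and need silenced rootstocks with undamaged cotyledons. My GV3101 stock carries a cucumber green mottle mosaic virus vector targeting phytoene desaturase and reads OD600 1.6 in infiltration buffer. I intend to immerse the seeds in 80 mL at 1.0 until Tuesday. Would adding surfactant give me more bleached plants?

Use OD600 0.4 and skip the surfactant. Stock volume is final volume × 0.4 ÷ stock OD600, so mix 20 mL of your stock with 60 mL of buffer. Soak for one day, then sow, without vacuum or cysteine.

Over such a long exposure, silencing peaks at low density, and the 1.0 customary for leaves can leave you with about a quarter as many silenced seedlings. The precise peak is not firmly established, so check small batches from 0.2 to 1.0 against matching empty-vector controls, scoring true leaves after about three weeks.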